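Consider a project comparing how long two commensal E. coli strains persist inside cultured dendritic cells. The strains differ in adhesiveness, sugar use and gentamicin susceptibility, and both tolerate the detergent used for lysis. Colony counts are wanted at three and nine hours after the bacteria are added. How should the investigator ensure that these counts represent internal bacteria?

Loss of bacteria during lysis is the familiar concern, but both strains withstand the detergent. The harder problem is keeping one compartment sterile for hours while leaving its neighbour untouched. A compound that crosses membranes poorly can still be carried inward in droplets of fluid, and a long exposure gives it many opportunities.

This probably explains why maintenance kanamycin, at a level that barely kills in medium, can lower counts in macrophages and open a false gap between strains. Dendritic cells also drink avidly, so gentamicin is under suspicion here, although the size of any effect must be measured. The more susceptible strain could be wrongly described as less persistent.

The investigator should use a short kill and then withdraw the drug. The dose is the lowest that eliminates both strains in culture medium within two hours. Three warm washes follow, then baseline lysis and incubation without antibiotics. Supernatants are plated after washing, at six hours and at nine, and should yield far fewer colonies per well than lysates. If better washing and medium changes cannot contain regrowth, the lowest effective maintenance dose may be used, always alongside drug-free wells.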